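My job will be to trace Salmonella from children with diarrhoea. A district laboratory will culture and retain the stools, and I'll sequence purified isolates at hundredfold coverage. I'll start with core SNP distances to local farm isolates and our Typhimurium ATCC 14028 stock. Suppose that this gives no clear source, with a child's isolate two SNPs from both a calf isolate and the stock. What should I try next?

Poor base calls would be most people's first thought, but hundredfold coverage of pure cultures makes them an unlikely explanation.

I would be asking a tiny distance to locate the origin of something distributed almost everywhere. When a reference also circulates outside, possibly by escaping again and again, its bench and field copies can be as alike as two stocks.

That is so for this lineage, whose stocks commonly differ by about three SNPs anyway. I could wrongly dismiss both child and calf as contamination, or wrongly connect them.

More core sequencing won't help, since even zero differences would prove neither contamination nor laboratory exposure. Next I'll ask the district and veterinary laboratories which controls they actually used, and when. I'll compare full assemblies, taking engineered markers as evidence of laboratory origin and new natural plasmids or prophages as favouring time outside, while expecting neither. I'll ask the family about food, animals and household laboratory work. I'll also arrange independent culture of a fresh stool, or failing that the retained one. The child remains a provisional case, source unresolved, unless independent evidence indicates contamination.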